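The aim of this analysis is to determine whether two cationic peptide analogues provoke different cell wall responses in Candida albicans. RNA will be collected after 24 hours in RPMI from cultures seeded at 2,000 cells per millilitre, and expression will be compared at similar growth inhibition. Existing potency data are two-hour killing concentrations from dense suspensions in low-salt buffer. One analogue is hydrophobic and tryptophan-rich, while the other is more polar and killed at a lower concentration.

Buffer killing values come from brief exposure of many cells with little salt. In dilute growing cultures, a salt-tolerant analogue may inhibit at that same concentration, while a sensitive relative needs tens of times its own. A shared multiplier could therefore make unequal injury look like different mechanisms. We will measure each peptide's 90% inhibitory concentration by XTT under the final conditions and start at one quarter to one half, even if that falls below its buffer value. These fractions are unvalidated for transcriptomics, so sequencing will require comparably reduced growth and mostly intact membranes.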